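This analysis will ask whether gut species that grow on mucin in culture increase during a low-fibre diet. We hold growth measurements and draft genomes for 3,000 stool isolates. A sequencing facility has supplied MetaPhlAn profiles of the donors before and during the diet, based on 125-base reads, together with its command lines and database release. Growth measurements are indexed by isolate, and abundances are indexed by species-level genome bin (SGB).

The facility's abundances were inferred from marker genes, whereas our isolates would ordinarily be named by whole-genome average nucleotide identity (ANI). These routes usually agree, but can diverge for all members of a bin even within one release. A mucin user could thus inherit another bin's dietary response or seem to be missing. Neither a second whole-genome tool nor inspection of borderline hits would establish what MetaPhlAn reports, so linkage will proceed as follows.

1. We will compare assemblies by FastANI with each SGB's centroid, or a representative where none exists, from the facility's release. The best hit above 94% ANI and 30% aligned fraction, meaning matched over total query fragments, will be the candidate label. Both thresholds are working choices.

2. The test set will contain every genome without a candidate and five random genomes from each bin, regardless of match strength. Smaller bins will be tested in full. Five is an unvalidated starting number, which we can check by testing further members.

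3. ART's HiSeq 2500 model will generate 125-base reads at tenfold coverage for each test genome separately.

4. Each read set will be profiled with the facility's software version, database and options. Any giving several substantial SGBs will be examined for contamination or ambiguous markers.

5. Candidate and profiler labels will be cross-tabulated. Agreement confirms the candidate. A unanimous alternative replaces it for the whole bin. A split result triggers profiling and individual assignment of all members.

6. Genomes lacking a candidate will enter under their profiler label, or be dropped if they have none.

7. We will store the candidate, profiler and final labels, then merge growth and abundance data using the printed identifier with any group suffix intact.

Before testing dietary effects, we will re-examine frequently cultured bins that never appear in the profiles. Isolates that MetaPhlAn misses in their own simulated reads will have abundance recorded as unknown.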